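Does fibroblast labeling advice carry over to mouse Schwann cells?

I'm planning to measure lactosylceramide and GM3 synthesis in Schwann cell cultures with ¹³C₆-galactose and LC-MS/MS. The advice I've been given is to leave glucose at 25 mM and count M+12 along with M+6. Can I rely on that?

Count both masses, since it costs little. In human skin fibroblasts, where the pattern is known, M+12 captures the two thirds or more that M+6 misses. The benefit of high glucose is less certain, so test that part. Label triplicate wells for 24 hours with 2.5 mM tracer in media differing only in glucose, 5 versus 25 mM. Measure labeled amount per milligram of protein and labeled fraction. If both drop at 5 mM, keep 25 mM. If neither drops and protein yield suffices, use either. If they disagree, pick the medium favoring the readout you need.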